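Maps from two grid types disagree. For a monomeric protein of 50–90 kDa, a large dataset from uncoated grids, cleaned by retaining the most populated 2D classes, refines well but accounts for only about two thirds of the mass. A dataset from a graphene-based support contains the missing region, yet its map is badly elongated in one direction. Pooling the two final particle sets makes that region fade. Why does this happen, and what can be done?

Most likely, the two datasets contain different forms of the protein. On uncoated grids, contact with the air-water interface unfolds one region while the rest stays ordered and refines well. Keeping the most populated 2D classes then enriches that damaged form and discards any intact minority. The support protects the protein but holds it in few orientations, which elongates the map. On pooling, the numerous damaged particles dominate the average, so the region fades.

I would first go back to all the uncoated picks, including rejected classes, and search for intact particles. Compare similar views from the two grid types to learn which density marks a whole molecule. Remove the well-populated truncated classes, then repeat 2D classification on the remainder with more classes until no new complete views emerge. Keep even sparse classes that show both secondary structure and the missing region. Rely on this 2D selection, since 3D classification may separate the two forms less cleanly. To guard against reference bias, check that the region returns in an ab initio reconstruction or when refining from the truncated map.

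This helps only if the intact particles add views that the support lacks, so compare their orientations. If they do, combine only that subset with the support particles, removing duplicates, keeping separate optics groups and checking that the pixel sizes match. Thin out the dominant views, run non-uniform refinement, and judge the result by directional FSC and continuity of the density rather than the headline resolution. If the region weakens, tighten the selection. If the new views are scarce, collect more untilted, uncoated data in the thinnest ice that holds particles, dividing the number needed by the intact yield per micrograph to size the session.

The main alternative is that the region is simply mobile and the support holds it still. In that case, classification without alignment, using a soft mask around the region, may find it in several positions, and a ligand or binding partner may stabilise it. If the grids used different preparations, also run a gel to exclude proteolysis.

If no complementary intact subset emerges, make new grids. Amine-functionalised or polylysine-treated supports often give different views, while 4 to 8 mM CHAPSO with 5 to 10 mg/mL protein may preserve it in open holes. A 30 to 35° tilt costs signal but can improve maps even at this size, so check a short trial for sharp new views. A rigid Fab is the fallback.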